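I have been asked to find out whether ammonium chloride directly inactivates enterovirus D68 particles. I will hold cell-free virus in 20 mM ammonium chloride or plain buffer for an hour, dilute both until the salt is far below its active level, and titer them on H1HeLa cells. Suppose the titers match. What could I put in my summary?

I would be wary if I were treating infected cells throughout the cycle. In H1HeLa cells, that leaves this virus's yield normal, although the same dose first added at three hours sharply lowers titer.

Here, though, the exposure happens in a tube, and the drug is diluted to an inactive level before infection. My question involves no intracellular stage, so a mid-growth addition would contribute nothing. I will handle and dilute both tubes identically and, if the titers match, write that an hour in 20 mM ammonium chloride caused no detectable direct inactivation.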